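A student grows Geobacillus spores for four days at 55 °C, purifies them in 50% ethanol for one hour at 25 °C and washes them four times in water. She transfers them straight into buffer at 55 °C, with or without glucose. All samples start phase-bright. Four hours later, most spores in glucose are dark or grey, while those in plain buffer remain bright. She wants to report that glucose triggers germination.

**1. When can preparation hide a sugar response in this genus?**

It happens when ethanol purification is followed by heat activation at 100 °C for 30 minutes. Each activates alone, but that sequence reduces germination to about 5% or less.

**2. Does that apply to her spores?**

It does not. They went straight from washing into the assay, so ethanol was their only activation. The 55 °C incubation is the normal assay condition.

**3. What should she do?**

She should report glucose-triggered germination as planned, alongside her buffer control, and keep her preparation unchanged.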